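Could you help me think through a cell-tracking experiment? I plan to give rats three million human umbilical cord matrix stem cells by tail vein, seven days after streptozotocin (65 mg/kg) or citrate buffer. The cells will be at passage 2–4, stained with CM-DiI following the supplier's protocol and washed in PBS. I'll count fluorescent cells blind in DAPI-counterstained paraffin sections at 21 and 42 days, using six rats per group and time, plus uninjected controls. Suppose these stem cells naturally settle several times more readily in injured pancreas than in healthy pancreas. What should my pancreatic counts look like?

Expect several times more fluorescent cells per section area in streptozotocin-treated rats than in buffer-treated rats, with essentially none in uninjected controls. Counts will be sparse, because most injected cells lodge in the lungs, and will probably fall between days 21 and 42.

Could the dye alter homing? CM-DiI is generally well tolerated at recommended concentrations, and both groups receive identically labelled cells. To erase a severalfold preference, it would have to largely disable their response to injury, which is unlikely with routine staining. The label also withstands paraffin processing. Since it can outlast the cells carrying it, read the counts as evidence of where they settled, without inferring survival.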